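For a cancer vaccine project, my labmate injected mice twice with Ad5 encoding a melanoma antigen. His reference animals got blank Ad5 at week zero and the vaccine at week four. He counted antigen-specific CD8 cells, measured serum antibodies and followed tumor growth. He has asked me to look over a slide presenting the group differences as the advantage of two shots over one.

Previous exposure to Ad5 usually dampens or eliminates a mouse's CD8 and antibody responses to whatever that vector next encodes. His reference animals therefore probably underperform a real single shot, flattering the two-shot schedule. He should rerun with a group given buffer at week zero and vaccine at week four, and measure the advantage against it. Experience differs among labs, and antibodies are occasionally enhanced, so he should also compare blank-first with buffer-first mice for CD8 cells, antibodies and tumor control individually, allowing for either direction.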